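Sec22b knockdown is supposed to reveal whether immune cells need material from the endoplasmic reticulum to present antigens. Today's reading warns that it can also deplete endosomes with their own role in presentation, perhaps by misdirecting traffic. The blame may therefore be misplaced. I take from this that disabling common equipment rarely tests just one process.

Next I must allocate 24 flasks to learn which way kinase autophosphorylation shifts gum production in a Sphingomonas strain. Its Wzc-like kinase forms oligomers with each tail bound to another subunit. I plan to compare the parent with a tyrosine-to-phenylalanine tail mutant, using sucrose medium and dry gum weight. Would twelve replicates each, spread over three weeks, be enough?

My mutation also touches something used twice, and replication can't separate two losses that always come together. The tail is my Sec22b, phosphorylation my intended route, and subunit binding my endosomes. I could measure a drop very precisely and wrongly call phosphorylation stimulatory.

Phenylalanine can stand in for a phosphorylated tyrosine instead of an unphosphorylated one, probably by breaking that binding. For Sphingomonas this is a suspicion, but it changes my allocation.

I'll use four strains with intact tails: parent, Walker A lysine-to-alanine, phosphatase deletion and the double. Each gets two flasks a week, plus kinase and phosphotyrosine blots. More gum from the dead kinase and less from the deletion would indicate inhibition, and the converse stimulation. The double should track the dead kinase.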